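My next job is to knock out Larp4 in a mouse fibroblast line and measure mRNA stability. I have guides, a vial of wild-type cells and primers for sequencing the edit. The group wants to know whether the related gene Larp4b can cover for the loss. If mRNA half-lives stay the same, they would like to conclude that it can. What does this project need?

That conclusion assumes these cells make both proteins. A wild-type human line can lack a family member, as HAP1 can lack FASTKD2, though results differ between laboratories. For my mouse cells that is only a risk, but checking takes days. If Larp4 is silent, my edit removes no protein. If Larp4b is silent, my clones lack both, and it can't be covering for anything.

So I'll measure the target and its paralogs in our own stock by RT-PCR and immunoblot. Each assay needs an expressing mouse line alongside, or I won't be able to tell absence from a failed reagent.

If the target is missing, I'll first try an expressing stock. If the relative is missing, I can try restoring it, or report the absence and discuss compensation only among expressed members.

I'll also blot the family and related machinery in the clones beside parental cells, since levels can rise or fall after editing. Any shift needs an independent clone or rescue before I blame the knockout. The guides stay in the freezer until I've seen the parental results.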